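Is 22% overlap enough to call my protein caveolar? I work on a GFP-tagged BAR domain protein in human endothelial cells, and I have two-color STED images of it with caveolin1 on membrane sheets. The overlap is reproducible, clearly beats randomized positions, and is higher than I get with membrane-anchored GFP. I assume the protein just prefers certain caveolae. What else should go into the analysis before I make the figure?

That percentage fits your interpretation, but it also fits a protein that lives on clathrin. Caveolae are about 100 nm wide and frequently border clathrin coats, so at 40–60 nm resolution a coat's rim can overlap its neighbor. Neither randomized positions nor uniform GFP reproduces that arrangement. You need clathrin visible in the same sheets, with caveolae scored one by one.

1. Put the cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA. Unroof them by squirting 2% paraformaldehyde through a 19-gauge needle, then postfix in 4%.
2. Apply an Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Use 775 nm depletion for the first two and 592 nm for the last.
3. Calibrate on parallel samples with cavin1, which should mark nearly all caveolae, and dynamin2, which shows how much overlap a clathrin-associated protein produces.
4. Find the fraction of caveolae with signal above background within about 75 nm of their centers. Check clathrin structures too, rims included.
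5. Most importantly, recalculate that fraction for caveolae close to clathrin and for those distant from it. Begin 100–150 nm from the coat edge. This safeguard is reasoned but unvalidated, so see whether moving the boundary changes your answer.
6. Average about 100 aligned caveolae and compare radial profiles with caveolin1. Look at single spots as well, since averaging dilutes a subset.
7. Claim localization if the signal tracks caveolae, survives away from clathrin, and beats both chance and dynamin2. If it appears only beside clathrin, the claim is unproven.

Confirm with endogenous staining, and take ambiguous cases to correlative platinum replica electron microscopy. Nobody has measured how often this false positive occurs, but it matters most at low occupancy like yours. A negative result would still leave room for transient, sparse, or easily washed-away binding.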